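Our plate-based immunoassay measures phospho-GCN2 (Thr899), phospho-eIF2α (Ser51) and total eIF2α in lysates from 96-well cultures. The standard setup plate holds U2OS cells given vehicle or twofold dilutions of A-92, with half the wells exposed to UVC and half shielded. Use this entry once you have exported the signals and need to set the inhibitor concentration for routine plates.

1. Divide phospho-eIF2α by total eIF2α for each well. A-92 can block this phosphorylation while GCN2 autophosphorylation persists, so following Thr899 invites overdosing or dismissing an effective drug.
2. Exclude doses that lift the ratio in shielded wells above vehicle, because excess drug can itself cause stress.
3. Take the lowest remaining dose that prevents the UV-induced rise, however high Thr899 stays, since blocking substrate phosphorylation is the goal.
4. Confirm that GCN2 knockdown suppresses the rise similarly. Findings differ between laboratories, so the pattern needs checking in our cells.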